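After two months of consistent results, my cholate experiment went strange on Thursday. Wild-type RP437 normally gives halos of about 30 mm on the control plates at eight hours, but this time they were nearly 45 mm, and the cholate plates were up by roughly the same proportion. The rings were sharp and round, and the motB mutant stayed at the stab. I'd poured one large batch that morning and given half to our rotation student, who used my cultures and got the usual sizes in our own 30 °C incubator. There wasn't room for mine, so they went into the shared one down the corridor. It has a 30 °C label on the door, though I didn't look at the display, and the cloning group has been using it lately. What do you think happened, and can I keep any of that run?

Most likely the shared incubator had been turned up to 37 °C for cloning. Warmer plates give faster growth and ring expansion, and your student's normal results clear both the medium and the cultures. The sharp rings and stationary motB mutant show that this was ordinary swimming.

1. Ask the cloning group about Thursday's setting, and check the log if there is one. Leave a thermometer in water on the shelf you used for a few hours, since the display could also be wrong.
2. If that doesn't settle it, split one batch of control and cholate plates between the two incubators, with a thermometer beside each. If they now match, a temporary change on Thursday remains the best explanation.
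3. Repeat the experiment in your own incubator to replace the run.

Keep Thursday's data, labelled as a suspected temperature deviation, but leave them out of your pooled 30 °C results, even after normalising, because temperature could alter the response to cholate. Since treated and control plates sat together, their comparison is still informative, and the similar ratio is reassuring supporting evidence.

Next time space is short, run fewer plates with every condition represented, or put a min/max thermometer in with them.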